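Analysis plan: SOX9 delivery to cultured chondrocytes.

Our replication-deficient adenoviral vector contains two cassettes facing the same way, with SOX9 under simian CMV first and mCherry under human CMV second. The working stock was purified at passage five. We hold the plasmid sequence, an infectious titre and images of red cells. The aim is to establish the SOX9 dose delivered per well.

First, measure SOX9 retention by digital PCR as (SOX9/backbone in purified virus) divided by (SOX9/backbone in plasmid), an upper bound on the intact fraction. Although only about 61% identical, these promoters can recombine and nearly eliminate the intervening gene within three passages, while titre and mCherry look normal. Evidence on rates is thin, so we will also compare viral and plasmid digests. Substantial loss will trigger rebuilding and retesting with human CMV, the unrelated EF1α promoter and different polyadenylation signals, because a diverged CMV is no safe substitute.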